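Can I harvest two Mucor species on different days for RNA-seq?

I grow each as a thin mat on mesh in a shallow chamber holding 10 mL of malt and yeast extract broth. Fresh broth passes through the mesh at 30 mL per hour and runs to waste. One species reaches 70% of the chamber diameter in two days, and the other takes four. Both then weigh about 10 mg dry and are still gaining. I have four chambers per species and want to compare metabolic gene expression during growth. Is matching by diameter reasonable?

Yes, that is reasonable in your apparatus.

Matching by size goes wrong when mats sit in a fixed, shallow pool of broth. There, half the free amino acids can be gone by the time a fifth of the surface is covered, and dry mass can keep climbing after the rest are used. Your target covers 49% of a circular surface, since coverage is the square of the diameter ratio. In an ordinary dish that could well be too late, and you would need to choose the harvest by assaying amino acids in the spent broth.

Your chambers, however, receive three volumes of fresh broth every hour, and none is recycled. That sends 720 mL a day past a mat containing less than about a milligram of nitrogen in total. Supply far exceeds demand, and the four-day culture receives the same food on its last day as the two-day culture does. You can go ahead as follows.

1. Feed all chambers from one broth batch, at the same temperature and flow rate.
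2. Inoculate each from the growing margin of its own starter culture, and randomize the chamber positions.
3. Start the slower species two days earlier if you would like to collect everything in one session.
4. Keep the pumps running until each mat reaches your diameter target, and note its age and any sporulation.
5. Lift, blot and freeze each mat in liquid nitrogen, keeping the handling brief and consistent.
6. Extract RNA and prepare libraries with both species represented in every batch.
7. Compare one-to-one orthologs, allowing for differences in gene length and treating each chamber as one replicate.

Include the chamber volume and flow rate in your methods, so that readers can see how the mats were fed.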